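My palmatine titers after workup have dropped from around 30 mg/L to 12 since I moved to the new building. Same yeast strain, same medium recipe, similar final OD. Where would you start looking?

I'd start with the workup, especially any heating step that oxidizes tetrahydropalmatine to palmatine. A different bath or oven can give a different sample temperature at the same setting, and tighter caps or fuller tubes limit the oxygen available. Look for leftover tetrahydropalmatine in your recent runs. A rise points to incomplete oxidation, but a low level doesn't rule it out, because the precursor disappears long before palmatine finishes forming, probably through partly oxidized intermediates. Either way, measure the temperature in a dummy tube, restore the old headspace, and run a time course from an unheated sample until palmatine levels off, which can take 36 hours or more at 98 °C.

Before growing anything, check the measurement too, since instruments and stocks both suffer in a move. Inject a fresh standard and, if you have one, a sample from the old building. Then spike palmatine into one aliquot before workup and another afterward. Losing only the early spike means poor recovery, so check for changed filters or plasticware. If both read low, recalibrate in spent medium.

If those pass and the precursor is also low before workup, the cultures really are making less. Aeration and temperature come first, because either can change production without affecting final OD. A shaker with a smaller orbit delivers less oxygen at the same rpm. Log the temperature overnight, and compare your usual flask with a baffled one filled to 10%.

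Next comes the medium, since the same recipe now involves different water, a different autoclave and perhaps new ingredient lots. Compare your current batch with a filter sterilized one made with bottled purified water, and record the starting and final pH. This can share a run with the aeration test, with three flasks per condition.

Inoculate that run from a fresh streak of your frozen stock, and include your current working culture for comparison, since plates kept through a move can yield poorer producers. If nothing restores the titer, have a colleague grow the strain elsewhere and swap supernatants for workup, which will show which half of the process to pursue.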